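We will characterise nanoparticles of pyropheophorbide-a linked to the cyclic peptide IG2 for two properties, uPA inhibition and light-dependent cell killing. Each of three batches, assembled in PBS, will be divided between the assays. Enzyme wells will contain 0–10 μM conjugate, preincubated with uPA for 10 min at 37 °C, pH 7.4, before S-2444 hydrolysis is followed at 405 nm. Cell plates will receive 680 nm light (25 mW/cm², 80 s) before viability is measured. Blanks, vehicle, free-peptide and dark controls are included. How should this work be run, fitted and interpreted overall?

Let's follow a conjugate molecule from the moment we divide its batch. In an enzyme well, it is diluted, warmed, given ten minutes with uPA and then joined by substrate. In a cell plate, it meets medium and membranes before receiving 2 J/cm² of red light. Could the singlet oxygen it makes damage its own peptide? It could in the cell plate, but that molecule never returns to the enzyme assay. The enzyme aliquot sees only room light and brief reader flashes. Although 405 nm excites the dye's strong Soret band, we would need to oxidise a substantial fraction of the peptide to shift the curve, which is unlikely at such small doses with shaded handling.

That band also adds absorbance, roughly a few tenths at 10 μM. A steady offset drops out of a slope, so matched conjugate blanks suffice while the total stays within the reader's linear range. Our molecule should therefore be intact and measurable when we ask it to inhibit.

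We can run this as planned, under dim light. For uPA, we take initial linear rates, subtract blank slopes, normalise to vehicle and fit a logistic curve for each batch, alongside free peptide. We report IC50 per mole of conjugate. If inhibition is competitive and enzyme is well below inhibitor concentration, apparent Ki is IC50/(1 + [S]/Km), with any shift from free peptide reflecting both conjugation and accessibility within particles. For cells, we fix the uptake time, allow about 24 hours after illumination for death to develop, and fit light and dark curves against their own vehicle controls. We report both IC50 values and their ratio, or a lower bound if dark killing never reaches half. Slower hydrolysis and light-selective killing would establish both properties in the same batches, without implying that inhibition survives irradiation or causes the killing.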